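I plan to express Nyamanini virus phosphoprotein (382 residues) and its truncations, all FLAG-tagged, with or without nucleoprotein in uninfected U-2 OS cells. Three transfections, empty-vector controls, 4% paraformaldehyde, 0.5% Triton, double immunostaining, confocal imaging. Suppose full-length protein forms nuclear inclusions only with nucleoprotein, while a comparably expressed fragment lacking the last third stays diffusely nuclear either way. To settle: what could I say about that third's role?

The comparison is between two FLAG-tagged proteins, so a general effect of the tag should largely cancel. It might not cancel if a C-terminal tag sat against a new junction in the fragment and disturbed a nearby binding surface. However, eight residues would have to abolish assembly in the fragment while permitting it in the full-length protein, which is much less likely than an effect of losing about 127 residues. Tag-driven aggregation also fits poorly, since the full-length protein forms no inclusions alone.

Truncation could also reduce abundance or nuclear import, leaving too little protein where assembly occurs. Comparable expression and nuclear staining argue against both, and double staining allows the comparison to be made in cells that contain nucleoprotein.

The result would therefore support the conclusion that the C-terminal third is required for nucleoprotein-dependent nuclear inclusion formation in these cells, without other viral components, and is dispensable for nuclear localization. It would not show that this region is sufficient, or whether it acts through nucleoprotein binding, oligomerization or support of the protein's fold.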